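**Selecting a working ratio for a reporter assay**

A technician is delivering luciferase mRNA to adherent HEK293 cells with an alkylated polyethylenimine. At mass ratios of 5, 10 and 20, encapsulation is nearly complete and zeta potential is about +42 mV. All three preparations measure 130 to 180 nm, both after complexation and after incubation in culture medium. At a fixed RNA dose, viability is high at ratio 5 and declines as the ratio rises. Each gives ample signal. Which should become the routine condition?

The lowest ratio that delivers enough RNA is the sensible choice here, and that is ratio 5.

Low ratios of amphiphilic polycations cause trouble when there is enough polymer to bind the RNA but too little to keep the particles dispersed. The resulting micron-sized aggregates probably settle onto cells, increasing expression and toxicity together. Neither encapsulation nor a strongly positive charge excludes that possibility. In this case, however, the diameters do. The particles remain below 200 nm at every ratio, including in the medium that the cells encounter.

The viability trend therefore takes its ordinary interpretation. Once the RNA is bound, further polycation largely adds to the free polymer, which damages membranes in a dose-dependent way. There is no reason to remix in acidic buffer or to add polymer for better dispersion.

The technician should adopt ratio 5, confirm signal and viability with an independent preparation, and retain untreated wells as the routine reference. The protocol should specify the buffer, concentrations and complexation time so that later batches are made under the same conditions.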